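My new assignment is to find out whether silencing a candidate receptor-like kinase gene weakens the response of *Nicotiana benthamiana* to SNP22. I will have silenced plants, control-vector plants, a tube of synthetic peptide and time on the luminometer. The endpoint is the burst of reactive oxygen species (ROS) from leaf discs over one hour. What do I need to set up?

My first thought is whether the synthetic peptide is the right reagent. Free SNP22 causes no obvious death in this plant, although it kills as a fusion to His-tagged maltose-binding protein. If I were interpreting surviving leaf patches, I would need a dose check and then the fusion beside carrier alone. But my endpoint is ROS, which the free peptide does trigger. The tube I have is suitable.

First, I will confirm reduced transcript levels by quantitative RT-PCR, sampling leaves at the position I intend to assay. Both groups should be the same age and grown together.

Second, I will punch equal-sized discs from several plants per group, avoiding large veins. I will float them overnight on water in a white plate so that the wound response subsides. Each plate will contain both groups.

Third, I will replace the water with luminol, horseradish peroxidase and SNP22. A short dilution series on control plants will let me choose a concentration that gives a clear signal below saturation. Each plant also gets solvent-only wells. Separate wells with flg22 will help show whether silencing affects the burst more broadly.

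Fourth, I will start reading immediately and continue for the hour. I will integrate each curve, subtract the matching solvent signal and average discs within each plant, because plants are my replicates. Then I will compare groups and repeat with an independently silenced batch.

A reproducibly smaller burst would support a role for this gene in SNP22-triggered ROS. If the flg22 burst falls too, that role is probably not specific to SNP22. An unchanged burst would have to be read against how much transcript remains.

None of these interpretations depends on the peptide killing tissue. I will book the luminometer and run the ordinary assay with synthetic SNP22.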